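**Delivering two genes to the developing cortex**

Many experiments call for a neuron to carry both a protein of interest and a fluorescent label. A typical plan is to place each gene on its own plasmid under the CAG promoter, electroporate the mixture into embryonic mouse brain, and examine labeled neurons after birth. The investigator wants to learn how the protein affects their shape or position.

Make the two plasmids the same size, for example by adding noncoding DNA to the shorter backbone, and then mix them at equal molarity. A common promoter and equal copy numbers are insufficient by themselves. In mouse layer II/III, the larger plasmid labels later-born, superficial neurons, while the smaller labels these and deeper neurons too. A small label therefore marks some cells that lack detectable expression of its larger partner. Size matching largely prevents this segregation. Reserve unequal sizes for deliberately staggered labeling, and build any co-expression marker to the length of the plasmid it reports on.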